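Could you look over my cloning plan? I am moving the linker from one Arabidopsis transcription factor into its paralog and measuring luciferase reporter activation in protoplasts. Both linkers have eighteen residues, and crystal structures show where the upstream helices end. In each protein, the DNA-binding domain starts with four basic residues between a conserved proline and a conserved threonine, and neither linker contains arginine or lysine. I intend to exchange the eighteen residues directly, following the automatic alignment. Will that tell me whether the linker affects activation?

Yes, go ahead with the direct exchange. A swap next to a basic cluster becomes misleading when the clusters differ in length or have uncertain edges. Counting back from the domain can then put a donor cluster residue into the transferred piece, changing the DNA-binding element along with the linker. Your clusters both contain four residues, bracketed by the same conserved neighbors, and there are no basic linker residues to dispute. The ordinary alignment already cuts in the right place.

I would proceed as follows.

1. Overlay the two structures and start the replacement immediately after the last equivalent residue of the upstream helix.
2. Replace the recipient's eighteen linker residues with the donor's eighteen. Keep the conserved proline, the recipient's cluster and everything downstream.
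3. Build the chimera in the same vector as the wild-type recipient, with the same promoter and tag. Sequence the coding region and read the translation across both joins to catch cloning errors.
4. Transfect the chimera, wild type and empty vector in parallel, using one protoplast preparation and equal amounts of DNA. Include a second, constitutive reporter to correct for transfection efficiency. Add the intact donor if you want to see whether the chimera moves toward its behavior.
5. Check protein abundance by immunoblotting the tag. If levels differ, adjust the effector plasmid dose, keeping total DNA constant with empty vector.
6. Divide the test reporter signal by the control reporter signal, express each value relative to wild type, and repeat with independent protoplast preparations.

You do not need alternative junctions or a neutral-residue control, because no residue has a doubtful assignment. A reproducible difference at comparable expression can be attributed to the linker replacement, although the reporter alone will not say whether binding, folding or partner recruitment changed. If activation is unchanged, the donor linker can substitute under these assay conditions.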